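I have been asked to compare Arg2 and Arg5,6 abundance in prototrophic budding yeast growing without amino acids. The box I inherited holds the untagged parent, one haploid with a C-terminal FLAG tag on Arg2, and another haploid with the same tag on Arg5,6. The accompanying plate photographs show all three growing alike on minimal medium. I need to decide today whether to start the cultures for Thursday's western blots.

Could the tags compromise arginine synthesis? They can when they share a cell. C-terminal tags on Arg2 and Arg5,6, each harmless alone, can together cause an arginine requirement, even though precursor cleavage should leave the Arg2-binding kinase untagged. Such pairs need testing in each genotype.

My strains carry one tag apiece, however, and each already grows normally in the medium I will use. Those plates answer the question. I will start the cultures today, harvest at matched densities in exponential phase, and blot with the untagged parent as my negative control.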